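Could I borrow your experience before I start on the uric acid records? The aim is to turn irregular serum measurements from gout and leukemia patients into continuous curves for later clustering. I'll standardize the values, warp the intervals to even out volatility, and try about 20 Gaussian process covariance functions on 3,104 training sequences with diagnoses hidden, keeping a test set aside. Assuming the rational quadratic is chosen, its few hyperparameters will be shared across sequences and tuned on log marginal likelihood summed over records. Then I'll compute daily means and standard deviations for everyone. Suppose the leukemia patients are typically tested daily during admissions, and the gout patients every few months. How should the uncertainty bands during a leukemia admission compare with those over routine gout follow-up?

Once the hyperparameters are shared, a Gaussian process's standard deviation depends on where the observations fall in warped time, and not on their values. The useful comparison is therefore gap length against correlation length. During an admission, every daily estimate is within about half a day of a measurement. With gout tests every 90 days, it can be 45 days away.

Your warp will reduce that contrast. As a rough illustration, a cube root turns gaps of 1 and 90 days into 1 and 4.5 units. With a correlation length of a couple of units, daily values would constrain each other well, while the middle of a gout gap would remain appreciably uncertain. Erasing the difference would take nearly equal warped gaps, and any warp that preserves their order should not reverse it.

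You might also wonder whether tuning on marginal likelihood determines the answer. Another criterion, such as leave-one-out prediction, could shift the length scale and noise, changing the widths. But both groups would still share those settings, so the densely measured stretches would remain better constrained.

Sharing does matter for calibration. Uric acid can move several mg/dL in a day during tumour lysis or rasburicase treatment, while stable gout might drift by roughly 1 mg/dL over months. The warp compensates on average, but a turbulent admission gets the same band as a quiet one sampled on the same schedule. Checking coverage of withheld measurements in dense and sparse stretches would show how much that matters.

Expect narrow, fairly even bands during leukemia admissions, with uncertainty in the underlying curve around or below the fitted noise level. Over gout follow-up, expect wider, scalloped bands that pinch at each test and swell between visits, at most to the prior standard deviation. The contrast will be far smaller than the ninetyfold difference in spacing, and it reflects how often patients were tested rather than how stable they were.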